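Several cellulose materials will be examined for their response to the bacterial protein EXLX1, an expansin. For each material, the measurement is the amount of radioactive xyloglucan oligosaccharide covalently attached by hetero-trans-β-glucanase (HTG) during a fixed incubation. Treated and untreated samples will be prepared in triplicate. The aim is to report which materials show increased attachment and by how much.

The outcome will be fold stimulation, defined as treated counts divided by untreated counts after inactive-HTG background is removed from both.

Assay acidity will be selected on this outcome. A pilot will cover pH 4.5, 5.5, 6 and 6.8, and we will carry forward the setting with the greatest repeatable stimulation and a signal well above background. We anticipate pH 4.5, with weaker responses at the two highest values. Optimising for enzyme rate would lead to pH 5.5, where expansin's contribution all but vanishes, and responsive materials would be misclassified. No negative conclusion will rest on that pH alone.

Bovine serum albumin will be present at 0.33 mg/ml in both arms, so that merely adding protein is unlikely to help HTG. A material will count as responsive if stimulation increases with expansin dose and remains when albumin is raised. Stimulation should be absent with soluble xyloglucan as the substrate, and expansin without HTG should yield background.

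Because these expectations have a narrow, in-vitro basis, we will report the whole pH profile with replicate variation.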